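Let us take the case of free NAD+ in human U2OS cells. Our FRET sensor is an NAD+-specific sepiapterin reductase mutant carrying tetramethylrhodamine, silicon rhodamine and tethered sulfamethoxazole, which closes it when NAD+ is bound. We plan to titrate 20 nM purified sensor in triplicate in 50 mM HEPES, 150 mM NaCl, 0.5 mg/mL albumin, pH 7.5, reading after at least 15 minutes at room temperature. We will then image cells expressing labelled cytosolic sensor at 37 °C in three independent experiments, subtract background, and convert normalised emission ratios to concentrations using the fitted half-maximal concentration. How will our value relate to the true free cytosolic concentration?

Our value will probably underestimate the true free NAD+ concentration. We calculate it by multiplying the closed-to-open sensor ratio by the half-maximal concentration, so any error in that constant passes proportionally into the result. Could a gap of roughly 15 °C shift it enough to matter? Closure requires binding of both NAD+ and tethered sulfamethoxazole, and such interactions usually weaken on warming. A modest binding enthalpy of 35 kJ/mol would give roughly a twofold shift, although the actual size and direction need measuring. Neither normalisation nor replication removes this bias. We will therefore titrate the sensor at 37 °C, with the buffer pH set at that temperature, and use that constant.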